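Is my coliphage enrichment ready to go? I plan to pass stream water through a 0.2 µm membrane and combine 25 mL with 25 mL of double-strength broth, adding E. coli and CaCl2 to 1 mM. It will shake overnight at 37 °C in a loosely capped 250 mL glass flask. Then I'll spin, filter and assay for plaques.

Best answer: With a warm culture under a loose cover, it's fair to ask about liquid loss. That matters when a sizeable fraction can evaporate or drain away. It is probably why enrichments in membrane-bottom plates, where tiny wells sit on the sample, yield poorly unless sealed with film.

You have 50 mL in glass, however. Your membrane is finished with before incubation starts, so nothing can drain, and one night's evaporation past a cap is a trivial share of that volume. This is the textbook flask enrichment, for which a loose cap is normal and helps aeration. Run it as written.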